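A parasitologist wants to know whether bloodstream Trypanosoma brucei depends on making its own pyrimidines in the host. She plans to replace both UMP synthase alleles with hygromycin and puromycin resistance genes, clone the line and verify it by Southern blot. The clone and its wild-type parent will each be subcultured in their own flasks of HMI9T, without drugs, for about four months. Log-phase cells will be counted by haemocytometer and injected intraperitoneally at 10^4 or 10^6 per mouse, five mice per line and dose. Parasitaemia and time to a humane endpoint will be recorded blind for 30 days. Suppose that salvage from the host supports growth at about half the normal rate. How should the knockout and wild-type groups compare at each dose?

Halving the growth rate doubles the time needed to reach a given burden. Stray wild-type cells could outgrow the knockout, but that requires a handling error, and nothing suggests one in a verified clone kept in separate flasks.

Assuming a six-hour wild-type doubling time and an endpoint near 10^9 parasites, 10^4 cells need about 17 doublings and 10^6 need about ten. Antibodies may further delay the slower infections.

Both lines should therefore infect at both doses, with knockouts taking about twice as long to reach the endpoint: roughly eight days versus four at 10^4, and five days versus two and a half at 10^6.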